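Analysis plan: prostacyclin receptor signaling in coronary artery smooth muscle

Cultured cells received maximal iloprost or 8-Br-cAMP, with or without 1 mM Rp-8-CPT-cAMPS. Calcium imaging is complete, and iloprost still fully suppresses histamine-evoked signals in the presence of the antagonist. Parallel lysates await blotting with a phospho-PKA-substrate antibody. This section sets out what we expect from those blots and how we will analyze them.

We predict partial loss of iloprost-evoked phosphorylation, even if analog-evoked phosphorylation disappears. Carrying the calcium result over to the blot would underestimate inhibition. Calcium suppression may require only one small, saturated PKA pool, whereas a lysate sums many pools with less signal to spare.

1. We will compare iloprost and analog at doses giving similar uninhibited phosphorylation.
2. After normalizing for loading, we will calculate inhibition as 1 − (increase over basal with antagonist)/(increase over basal without antagonist).
3. We will collect matched iloprost curves for cAMP, phosphorylation and calcium suppression to judge each readout's reserve separately.
4. We will repeat the calcium curve with antagonist and report its maximum and ΔpIC50, control minus inhibited. The fold shift is 10^ΔpIC50. A saturating dose could conceal a shift of a few fold.
5. We will confirm PKA involvement with expressed PKI and an inactive control, verifying inhibition by blot.

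Our prediction rests on limited evidence from one cell type. If the matched curves reveal little functional reserve, the two readouts may track closely.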